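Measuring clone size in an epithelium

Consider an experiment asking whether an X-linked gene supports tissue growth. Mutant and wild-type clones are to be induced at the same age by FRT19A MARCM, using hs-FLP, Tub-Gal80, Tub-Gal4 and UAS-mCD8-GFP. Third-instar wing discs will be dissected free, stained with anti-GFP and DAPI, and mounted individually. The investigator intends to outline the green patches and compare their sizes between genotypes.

Outlining the GFP-positive patches is the appropriate method here. Extra care over the source of GFP is needed in larval eye-brain preparations, where Bolwig's nerve can be labeled despite Tub-Gal80 and be mistaken for a clonal axon. That nerve crosses the eye-antennal disc and enters the brain through the optic stalk. An isolated wing disc does not contain it, so the usual analysis applies.

Collect stacks through the epithelium with the same settings for both genotypes, and code the files before measuring them. Choose one region, such as the wing pouch, and use it throughout. Outline each contiguous GFP-positive patch, record its area, and count the DAPI-stained nuclei inside it. Recording both quantities helps to distinguish fewer cells from smaller cells.

Calculate the median clone area and cell number for each animal, and compare the genotypes with animals as the replicates. If mutant clones are consistently smaller after the same interval from induction, conclude that the gene is needed for clones to reach their normal size.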